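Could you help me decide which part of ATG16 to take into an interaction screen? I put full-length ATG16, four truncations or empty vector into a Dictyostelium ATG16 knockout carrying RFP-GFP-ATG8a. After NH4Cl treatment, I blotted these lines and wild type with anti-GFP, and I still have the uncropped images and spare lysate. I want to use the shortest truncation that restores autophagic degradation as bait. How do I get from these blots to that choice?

Most people would start by looking for the return of free GFP at 27 kDa. With your reporter, that could make every construct look inactive, including full-length ATG16. In NH4Cl-treated Dictyostelium, the autophagy-dependent product can be the intact RFP-GFP pair, with no detectable single fluorophore. Dismissing that pair as an intermediate would discard your evidence of rescue.

1. Locate the uncleaved reporter near 70 kDa and the pair near 54 kDa, adjusting for your linkers.
2. Use the spare lysate to confirm that the lower band reacts with anti-RFP and, if you have the antibody, fails to react with anti-ATG8a.
3. Subtract background from the anti-GFP signals and calculate pair / (pair + uncleaved reporter).
4. Check that wild type and the full-length rescue exceed empty vector. This matters because the pattern has been established for only one construct and treatment. Empty vector may retain some product.
5. Include free GFP in both parts of the fraction only if it is visible and depends on autophagy.

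Choose the shortest truncation that reproducibly approaches the full-length rescue under identical treatment. Before screening, confirm that it also restores the proportion of red-only puncta in live cells.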